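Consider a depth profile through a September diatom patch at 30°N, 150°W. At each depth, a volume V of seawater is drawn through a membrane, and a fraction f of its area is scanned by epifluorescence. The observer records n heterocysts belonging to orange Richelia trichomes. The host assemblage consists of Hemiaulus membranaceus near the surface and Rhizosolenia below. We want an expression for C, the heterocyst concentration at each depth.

The scanned area receives, on average, C × V × f heterocysts. If each is seen with probability d, the expected count is C × V × f × d.

For red-fluorescing Richelia in Hemiaulus hauckii, d can approach zero on filters, so abundance must instead come from host counts multiplied by heterocysts per live, crushed host. This profile contains only H. membranaceus and Rhizosolenia, whose symbionts remain visibly orange on membranes. We therefore take d as approximately one, as usual, and obtain C = n / (V × f).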